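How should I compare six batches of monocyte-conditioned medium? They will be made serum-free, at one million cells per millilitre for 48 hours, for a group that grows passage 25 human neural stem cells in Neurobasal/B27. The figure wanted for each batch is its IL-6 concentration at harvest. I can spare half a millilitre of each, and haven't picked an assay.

Interference from serum proteins is the usual worry, but your batches have no serum.

Comparing secretions often means reading them through living cells, whose culture conditions can silence some responses and spare others. That group's cultures are a case in point: Neurobasal/B27 can mask differentiation while proliferation still falls, and late passages can lose the glial response. Flat markers there would call for a repeat below passage 10 in KnockOut DMEM/F-12 with B27.

That problem needs a responding cell between the sample and the number, however. You want a concentration at harvest, which involves neither the stem cells nor their medium. Use an ordinary human IL-6 sandwich ELISA. Spin out the cells, run duplicates at dilutions within the standard range, include unconditioned medium as a blank, and read each batch off the curve.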